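Magnetic beads coated with the ACSA-2 antibody are meant to pull astrocytes from dissociated brain. From juvenile mouse forebrain they also collect many cells of the myelin-forming lineage, probably because some bear the same antigen. Any identifying tag may have additional owners in tissue where nobody has checked.

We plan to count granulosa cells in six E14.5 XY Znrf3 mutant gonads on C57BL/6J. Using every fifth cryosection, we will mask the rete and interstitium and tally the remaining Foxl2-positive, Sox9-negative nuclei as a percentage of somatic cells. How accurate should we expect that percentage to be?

Here too one rule decides membership, so anything that passes it joins the total. Foxl2 is our bead, and the passengers are supporting-like cells, which expand and become feminised in this mutant. They appear to reach the ovarian poles, beyond the mask. Expect an overestimate, although its size in sections is unmeasured.

The brain contaminants can be largely removed with a second antibody, but no known marker cleanly separates our two types. This scheme is therefore provisional and unvalidated.

1. Co-stain Foxl2, Sox9 and Pax8, with Nr5a1 to outline somatic tissue.
2. Threshold Pax8 against negative-control background, since Foxl2-rich supporting-like cells express it weakly.
3. Score both poles, the centre and the mesonephric border separately.
4. Call Foxl2 cells lacking Sox9 and Pax8 "candidate granulosa", listing Foxl2/Pax8 cells apart.
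5. Confirm proportions by single-cell RNA sequencing with stage- and strain-matched XX and XY controls.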